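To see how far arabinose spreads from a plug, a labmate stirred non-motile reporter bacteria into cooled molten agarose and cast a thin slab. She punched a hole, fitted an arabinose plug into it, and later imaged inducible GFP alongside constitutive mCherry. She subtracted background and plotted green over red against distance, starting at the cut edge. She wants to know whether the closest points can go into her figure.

Those points can stay. Measurements on non-swimmers beside a plug become doubtful when the cells are introduced as a liquid suspension after the plug has set. That kind of loading can leave an almost empty band, probably a stagnant layer that cells cannot cross quickly without swimming. A fluorescence ratio there would describe background, and a baseline near the source would have to come from swimmers.

Her bacteria were distributed through the slab before the hole existed. The punch cut through gel that already held cells, so the population extends to the edge and nobody is relying on it to travel there. The cause of the empty band is absent.

She should carry on with the standard analysis. In each distance band, she subtracts the background of cell-free agarose from both channels and divides GFP by mCherry. She then compares that curve with one from a slab given a sugar-free plug and imaged after the same interval. The innermost bands can be read as reporter induction, just like the others.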